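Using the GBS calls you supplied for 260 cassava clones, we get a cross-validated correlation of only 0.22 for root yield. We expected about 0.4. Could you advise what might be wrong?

The likeliest cause is noisy root yield data, followed by mismatched clone identities and then the genotype calls themselves. The quickest way to separate these is to run the same model on a more heritable trait, such as dry matter content. If that predicts well, concentrate on the yield data. If both are poor, suspect identities or calls.

For yield, estimate heritability in each trial and set aside trials where it is close to zero. Recalculate clone values allowing for trial, block and field trends, check plots with poor stands, and weight clones by their replication. The expected correlation is accuracy times the square root of clone-mean heritability, so an accuracy of 0.55 gives about 0.39 at a heritability of 0.5, but only 0.25 at 0.2. Check also whether your expected 0.4 had already been divided by that square root.

For identities, confirm that genotypes and phenotypes were joined by clone name rather than row order. Then see whether known duplicates and relatives match in the relationship matrix. Mislabelling is common in cassava, so correct or drop the conflicts. Errors concentrated on one plate point to sample handling.

Our calls could contribute too, because shallow GBS reads many heterozygotes as homozygotes. Plot each clone's heterozygosity against read depth. If they rise together, use dosages from genotype likelihoods, or blank homozygous calls with fewer than about five reads and reimpute with Beagle. Drop clones missing over half their calls and markers with minor allele frequency below 0.01.

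If all that is clean, 0.22 may be the real figure. It is plausible for cassava yield with 260 clones, and sampling uncertainty is roughly 0.12 either way. Use GBLUP with fivefold cross-validation repeated 20 times for a stable estimate. Another season of yield data or more related clones will then help more than a different model.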